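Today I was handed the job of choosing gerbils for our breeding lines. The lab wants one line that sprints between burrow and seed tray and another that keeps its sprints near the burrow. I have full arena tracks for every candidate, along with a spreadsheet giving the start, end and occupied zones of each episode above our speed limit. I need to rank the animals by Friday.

I must first relabel every sprint using the track from one second before it starts to one second after it ends. The spreadsheet describes only the stretch above the speed limit. A gerbil that bolts from the burrow and slows on the way to the tray would be listed as burrow-only, so I could end up breeding for where animals accelerate.

I will merge fragments of the same movement, then assign burrow, tray, both or neither to the short and extended versions. A multinomial model with animal-specific intercepts will give me each candidate's category probabilities. I will rank on the extended probabilities of “both” and burrow-only, and show the original ranking beside them. Sprint counts and speeds need no extension.

I cannot assume that one second suits gerbils. I will see when speed settles, watch clips, and rerank at half a second and two seconds. Since extra time adds zone visits by itself, I also need equally long sprint-free windows matched for animal, session period and starting zone. Candidates whose ranks swing widely need another look before pairing.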